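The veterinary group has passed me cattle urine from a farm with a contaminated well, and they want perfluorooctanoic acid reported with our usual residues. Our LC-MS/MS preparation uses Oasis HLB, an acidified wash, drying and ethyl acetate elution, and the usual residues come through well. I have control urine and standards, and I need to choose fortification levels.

I can't borrow the other residues' recoveries. Used this way, HLB can lose certain acids almost entirely, and this compound is at risk. Bond Elut Plexa may recover it much better but lose polar neutrals. The evidence is slim, so I'll test both in cattle urine with every residue included. Each gets blanks, three aliquots fortified before extraction and three fortified afterwards, with recovery equal to 100 × before area / after area. If the loss is large, I'll change sorbent or eluent before choosing levels, since heavier fortification won't help the farm's samples.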